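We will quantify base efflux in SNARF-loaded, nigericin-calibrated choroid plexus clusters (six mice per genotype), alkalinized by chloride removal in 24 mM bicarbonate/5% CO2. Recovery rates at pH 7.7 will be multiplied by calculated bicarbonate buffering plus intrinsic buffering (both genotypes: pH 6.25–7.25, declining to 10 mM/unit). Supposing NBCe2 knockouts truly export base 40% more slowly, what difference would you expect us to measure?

Base efflux is the rate of pH recovery multiplied by total buffering power, so the estimate depends on having a reasonable buffering value at pH 7.7. Intrinsic buffering was measured only up to pH 7.25, which means that this component must be extrapolated by nearly half a unit.

How much that matters depends on its share of the total. With 24 mM bicarbonate outside at about pH 7.4, and CO2 equilibrated across the membrane, a cell at pH 7.7 contains roughly 48 mM bicarbonate. In an open system, this provides 2.3 times that concentration in buffering power, or about 110 mM per pH unit. Adding an intrinsic value of 10 gives about 120. If intrinsic buffering actually fell to zero or doubled over the unmeasured interval, the total would be about 110 or 130, an error of only around 8% in absolute flux.

Even that error would largely cancel in the comparison. Both genotypes show the same decline in intrinsic buffering, and both are assessed at the same intracellular pH and CO2, so their bicarbonate buffering is equal. For buffering alone to create or conceal a 40% difference, the genotypes would have to diverge by several tens of mM per unit above pH 7.25, which is implausible for a component that has already fallen to 10. The extrapolation is therefore harmless here.

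With essentially the same multiplier in both groups, recovery rates will be proportional to flux. For illustration, a wild-type recovery of 0.10 pH unit per minute would correspond to about 12 mM per minute, against 0.06 unit and 7.2 mM per minute in knockouts. Clusters should be averaged within each animal, giving six values per genotype. Allowing for sampling scatter, you should measure about 40% lower base efflux in the knockouts.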